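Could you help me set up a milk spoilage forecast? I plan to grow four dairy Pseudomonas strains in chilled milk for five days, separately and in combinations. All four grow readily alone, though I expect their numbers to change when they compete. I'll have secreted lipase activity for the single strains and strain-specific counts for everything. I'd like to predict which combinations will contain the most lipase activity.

Your lipase readings will reflect enzyme accumulated over five days, while your counts capture only the endpoint. The two need not be proportional. Bacillus and Paenibacillus amylase generally plateaus with density, conceivably through repression by starch breakdown products, and count weighting predicts much worse than adding monoculture rates.

To check your system, grow the strongest lipase producer alone in triplicate to its solo, mixed-culture and midway densities, keeping the milk and harvest day fixed. Scale it by counts only if activity per cell barely changes. Otherwise, forecast from summed single-strain activities and validate on several combinations.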